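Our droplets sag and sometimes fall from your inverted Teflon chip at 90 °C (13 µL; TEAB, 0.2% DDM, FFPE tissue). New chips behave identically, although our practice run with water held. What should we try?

The likeliest cause is the DDM. It lowers surface tension, as does heating, so a volume that holds as water can fall as lysis buffer. Try 13 µL of plain 25 mM TEAB first, testing tissue-free buffer at 90 °C for the full incubation. Teflon probably leaves little adsorption for DDM to prevent, and omitting it can also improve identifications. That gain varies between labs, so compare matched regions with and without it.

- If blanks still sag, try 7 to 8 µL. If your tissue needs DDM, reduce it to 0.02% and try 5 µL, since even that much lowers surface tension.
- If drops grow or slide, suspect condensation. Preheat the chip and keep it at least as warm as the humidifying water.
- If only tissue drops fall, check for membrane fragments bridging the well edge.

Smaller drops dry sooner, so keep the chamber humid and top up with water as needed. If they still fall, heat in capped low-bind PCR tubes under a heated lid, keeping the DDM there.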